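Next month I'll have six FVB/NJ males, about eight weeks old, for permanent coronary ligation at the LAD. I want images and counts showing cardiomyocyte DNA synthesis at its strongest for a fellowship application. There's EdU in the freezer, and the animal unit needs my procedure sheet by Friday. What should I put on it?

My instinct is to inject straight after surgery, but EdU only catches synthesis soon after each dose, and these hearts peak around days 12–15. Even then, four doses label only about 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei. Week one would give me roughly a tenth of that at best, which could look like nothing. I'll count the zones separately, with Tnnt2 intronic RNAscope identifying cardiomyocyte nuclei. The sheet will request 200 µg EdU intraperitoneally, daily on days 12–15, and collection on day 17.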